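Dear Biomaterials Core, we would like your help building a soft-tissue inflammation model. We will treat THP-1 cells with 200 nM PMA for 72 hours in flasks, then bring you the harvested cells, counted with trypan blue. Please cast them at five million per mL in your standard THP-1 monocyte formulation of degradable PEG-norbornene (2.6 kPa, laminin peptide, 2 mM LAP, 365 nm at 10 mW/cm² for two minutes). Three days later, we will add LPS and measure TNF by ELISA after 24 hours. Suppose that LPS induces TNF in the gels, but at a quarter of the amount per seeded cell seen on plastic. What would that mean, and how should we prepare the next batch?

After 72 hours in PMA, these cells will be adherent and largely unable to divide. They then have to be detached, washed and carried to us in suspension. Trypan blue tells me that their membranes were intact at counting, but it won't reveal cells that are injured and will die tomorrow. That is the last count anyone takes.

Next they meet radicals during curing and become enclosed in a tight network. The light dose is 1.2 J/cm², which is ordinary, and I have no reason to fault the recipe for monocytes. But those grow happily in suspension and can replace their losses. Freshly detached macrophages may tolerate casting less well (labs report mixed results on this), and they have three days to die unnoticed before LPS arrives. If a quarter survived and responded normally, I would get exactly the proposed result.

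LPS evidently reaches at least some cells, since TNF is induced. The TNF must then leave the gel as a trimer of about 51 kDa. A soft, degradable network should let much of it out over 24 hours, so I rank retention below cell loss, although anything left inside is missed by a supernatant ELISA. Softness could really dampen the response, but dividing by seeded cells cannot establish that.

Gentler harvesting would still leave newly detached cells going through the cure. Casting them as monocytes removes the harvest and uses the formulation on its intended cells, while PMA is small enough to diffuse in afterward.

I would not read this as matrix suppression of inflammation. Cell loss is my leading suspect, though unproven. For the next batch, cast undifferentiated THP-1 cells, give the 72-hour PMA treatment in the gel, and rest them three days before LPS, matching that schedule on plastic. Express TNF per live cell, counted in companion gels and wells when LPS is added.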